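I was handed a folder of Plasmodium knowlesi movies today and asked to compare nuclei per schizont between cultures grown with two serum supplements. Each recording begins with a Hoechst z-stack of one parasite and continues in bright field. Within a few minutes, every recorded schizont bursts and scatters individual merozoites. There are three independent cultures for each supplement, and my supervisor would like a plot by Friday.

Can I treat each spot as one nucleus? I would hesitate if these parasites had stalled before segmentation, when several chromosome sets can share an envelope. Then I would need Giemsa nuclei and Hoechst foci as separate counts. But these cells all release individual merozoites minutes after the stack, so they completed segmentation and the nuclear division that accompanies it. The ordinary count will do. I will hide the supplement labels, count spots through each stack and plot nuclei per schizont, using the culture means for the comparison.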